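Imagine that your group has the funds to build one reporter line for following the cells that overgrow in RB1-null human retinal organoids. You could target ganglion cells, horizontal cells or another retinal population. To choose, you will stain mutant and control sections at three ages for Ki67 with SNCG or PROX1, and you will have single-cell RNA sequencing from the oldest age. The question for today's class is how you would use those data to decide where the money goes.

Put a cone marker on every section you count, and read it in the very cell you are about to call a neuron. In these mutants, proliferating cone precursors express SNCG and PROX1. With Ki67 and a lineage marker alone, you will see what looks like a boom in ganglion and horizontal cells, even as their sequenced fractions shrink. You could build your reporter for the wrong lineage.

Would a second neuronal marker save you? Don't count on it, since these precursors can transcribe GAP43 or ELAVL3 too. An apical position is only a hint, and the next section along cannot identify the cell in this one.

So here is the order of work. Take the sequencing data, remove doublets, and name the clusters using many genes. Then look for SNCG and PROX1 in the proliferating cone cluster.

Next, choose your antibody. RXRγ can expose the overlap, although correcting counts with it is unproven. Make sure it marks your tumor-like cells and spares control ganglion and horizontal cells. If it doesn't, try CRX or OTX2.

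Now stain four things together: nuclei, Ki67, SNCG or PROX1, and your cone marker. Take z-stacks and sort the lineage-positive cells into two columns, cone-positive and cone-negative. Only the second column holds candidate neurons. Run a further panel with VSX2, and flag cycling candidates that carry it as likely progenitors.

For each age, divide the cone-positive column by the sum of both columns. Work out the Ki67+ fraction within each, and get numbers per organoid, because a growing tumor drives down everyone else's percentage.

Finally, make your choice. A ganglion or horizontal reporter deserves consideration only if an excess remains among cycling cells that lack both the cone marker and VSX2. If the growth lies mainly in VSX2+ cells, follow progenitors. If it lies in the cone-positive column, build the cone reporter.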